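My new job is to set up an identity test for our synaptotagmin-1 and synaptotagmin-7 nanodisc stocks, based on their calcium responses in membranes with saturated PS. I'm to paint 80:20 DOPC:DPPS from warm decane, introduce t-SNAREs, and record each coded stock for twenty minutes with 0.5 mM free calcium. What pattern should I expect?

The test relies on an ingredient that I'd add to a solvent and never measure again. Anything poorly soluble can drop out along the way, taking the test's discriminating power with it.

DPPS is that ingredient, and I can't trust warming to keep it in decane. I'd get broken or DPPS-depleted membranes, with no dependable pattern, and might reject good stocks. DOPS won't do, since without saturated packing synaptotagmin-1 responds strongly too.

I'll therefore start from 30 mM lipid in water, mixing 5 µL with 1 µL of t-SNARE liposomes. After an hour's vacuum drying over the aperture, I'll fill the cup, press the plug clear, fill the cis chamber and reseal with a brush of plain decane. Calcium should then lengthen synaptotagmin-7 openings roughly tenfold and leave synaptotagmin-1 openings unchanged.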